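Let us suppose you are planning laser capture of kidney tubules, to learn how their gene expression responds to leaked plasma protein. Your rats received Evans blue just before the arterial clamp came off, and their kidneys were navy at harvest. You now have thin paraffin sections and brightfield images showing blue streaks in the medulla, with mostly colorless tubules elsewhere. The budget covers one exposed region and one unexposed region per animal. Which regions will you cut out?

These images arise because blood entering after the injection carries dye, and its red cells remain blue in sections. Dye that escapes with albumin colors the whole organ, yet can be invisible in a thin slice. So those streaks mark vessels, and your colorless "unexposed" tubules may be full of albumin. You could spend the budget comparing two exposed regions.

Choose from an adjacent section immunostained for albumin. Quench endogenous peroxidase, apply anti-albumin overnight, and develop with a peroxidase secondary and DAB. Titrate until nonischemic kidney stains only in vessels and small tubular droplets. Include no-primary and DAB-only slides of injured tissue, since hemoglobin also produces brown.

Call a tubule exposed when its lumen is brown or its cytoplasm is diffusely brown, ignoring small reabsorption droplets. Capture negative tubules of the same segment and zone for comparison. At the corticomedullary boundary, you may find hardly any.

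The evidence for this invisibility is limited and qualitative, so compare your own stained and unstained neighbors before you fire the laser.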